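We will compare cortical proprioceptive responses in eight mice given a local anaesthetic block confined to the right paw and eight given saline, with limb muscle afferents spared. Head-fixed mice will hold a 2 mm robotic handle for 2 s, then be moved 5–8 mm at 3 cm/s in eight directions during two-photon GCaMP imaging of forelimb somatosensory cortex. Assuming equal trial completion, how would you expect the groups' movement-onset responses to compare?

Moving a gripped handle also loads the paw skin, so could the onset responses mainly reflect touch? If they did, the block would largely remove them. However, contact begins 2 s before movement, allowing the initial touch response to fade, and the paw travels with the handle. Some skin shear remains, but 5–8 mm is a large excursion for a mouse forelimb, rotating the shoulder and elbow and stretching muscles whose afferents are intact in both groups. Paw input is therefore unlikely to dominate, although individual touch-sensitive neurons may respond less.

I would expect broadly similar movement-onset responses and directional tuning in the two groups, with at most a modest reduction after the block.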